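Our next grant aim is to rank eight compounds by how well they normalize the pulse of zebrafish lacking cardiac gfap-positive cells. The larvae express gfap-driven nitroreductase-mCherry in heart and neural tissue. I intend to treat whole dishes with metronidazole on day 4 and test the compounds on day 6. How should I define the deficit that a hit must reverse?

Your baseline will reflect whichever nitroreductase-expressing cells die, so dish treatment risks ranking compounds against central nervous damage. In such larvae, caudal vein dosing removes the cardiac cells and speeds the heart. Retinas show no loss, judging by limited fluorescence readings in possibly preselected animals.

Inject light-shielded 10 mM metronidazole, and enroll only larvae with diminished cardiac and normal retinal mCherry versus DMSO-injected controls. Separately, laser-ablate those heart cells on day 5, targeting gfap-negative cardiac spots in controls. Rank your compounds by reversal of the day 6 rate increase that the laser reproduces.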